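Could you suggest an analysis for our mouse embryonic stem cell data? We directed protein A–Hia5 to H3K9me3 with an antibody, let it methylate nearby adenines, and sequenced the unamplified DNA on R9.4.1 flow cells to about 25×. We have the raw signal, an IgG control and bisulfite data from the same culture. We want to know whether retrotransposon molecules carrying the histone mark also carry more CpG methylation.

Use Nanopolish or nanoHiMe for the CpGs, and score adenines separately. Megalodon's all-context model offers both marks at once, but nearby 6mA shifts the current and costs it much of its CpG accuracy. Your marked molecules would get the worst calls. The two hidden Markov model callers tolerate that shift.

1. Basecall with Guppy's high-accuracy model and align with minimap2.
2. Run `nanopolish index`, then `nanopolish call-methylation`.
3. Count log-likelihood ratios of at least 1.5 as methylated and those of −1.5 or below as unmethylated. Leave the rest out of your fractions.
4. Score 6mA with nanoHiMe in windows of about 50 bp. Start at a log-likelihood ratio of 32, then adjust it to balance sensitivity against enrichment over IgG within peaks.
5. Join the calls by read identifier and position, and compare marked with unmarked molecules.

The evidence for this choice is limited, so check it in your cells. Calculate correlations and mean signed differences against bisulfite, separately inside and outside H3K9me3 domains.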